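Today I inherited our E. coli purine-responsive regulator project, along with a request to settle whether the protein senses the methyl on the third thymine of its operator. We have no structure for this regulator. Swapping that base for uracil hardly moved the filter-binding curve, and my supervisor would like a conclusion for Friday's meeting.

I cannot say no yet, because a rearranged complex might repay the missing methyl's energy. Evidence for that is limited, but I can check. I will measure C:G against 5-methyl-C:G there in replicate and calculate RT ln[Kd(C)/Kd(5-methyl-C)]. I will also run DNase I on the thymine, uracil and methylcytosine operators, each free and saturated. If uracil changes cleavage only with protein present, its Kd cannot isolate the methyl. Restored binding and normal cleavage with methylcytosine would favor recognition. Until then, my Friday answer is "unresolved."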